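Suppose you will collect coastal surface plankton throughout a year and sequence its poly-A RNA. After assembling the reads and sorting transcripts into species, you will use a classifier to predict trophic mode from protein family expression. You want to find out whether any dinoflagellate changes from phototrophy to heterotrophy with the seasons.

**Most people would bin against one database and read the calls as biology. Why is that insufficient?**

The reference changes the answer for some dinoflagellates. In North Sea plankton, one species or more is heterotrophic from May to September with extended PhyloDB, yet always phototrophic with EukProt, using the same reads and classifier.

**What should you do instead?**

Repeat the binning with another database containing the species, leaving every other setting alone. Compare calls in each sample where both bins are classifiable. Then check them against known biology and summed expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy, because agreement alone does not make a call accurate.

**If only one database gives a switch, and its pathway totals fit, what do you report?**

Those totals come from that database's own assignments, so they cannot decide the matter. A switch qualifies as a reportable prediction when both references show it and the pathways fit, while proving it takes feeding measurements. Here, present both sets of calls and report the switch as unresolved.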